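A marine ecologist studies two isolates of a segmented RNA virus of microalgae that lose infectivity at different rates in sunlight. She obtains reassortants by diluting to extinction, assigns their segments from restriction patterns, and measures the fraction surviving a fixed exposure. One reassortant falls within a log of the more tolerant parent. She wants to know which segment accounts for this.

Start with how a stock arises. Particles enter wells at random, so some cultures have multiple founders. Digests sample few sites, and weak amplification can hide one founder's bands.

Let a proportion f survive at the high parental value H, and the remainder at the low value L. Survivors add, giving

Y = fH + (1 − f)L, and hence f = (Y − L)/(H − L).

When L is negligible, f = 0.2 puts Y only 0.7 log10 below H. An overlooked fifth of the stock could thus produce her result.

She should calculate f from Y's lower confidence bound, rejecting mixture only if f clearly exceeds the detection limit measured with parental blends. Regrowth before measurement would let rarer particles matter.

Because Y cannot reveal composition, she must sequence every segment of the exposed stock and both parents, checking raw reads for paired alleles. She should then reclone and retest, since separated founders should give different survival values.

Finally, a founder's mutation would pass to every subclone. Attribution therefore also calls for agreement from independent and reciprocal reassortants.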